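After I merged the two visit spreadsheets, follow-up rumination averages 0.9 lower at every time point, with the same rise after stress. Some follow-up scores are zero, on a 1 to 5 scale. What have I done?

You have most likely merged a follow-up sheet coded 0 to 4 with a first visit coded 1 to 5. That would lower every score by one point, allow zeros and preserve the rise after stress, leaving a real difference of about 0.1.

1. Tabulate the raw follow-up items in the original export. If there are zeros but no fives, check the survey's response coding to confirm that the lowest option is 0.
2. If it is, add 1 to every follow-up item in a copy and recompute the scores. Redo any reverse scoring from the raw responses, using 6 minus the corrected value.
3. If the raw items run from 1 to 5, check whether blanks or unmatched IDs became zeros during the merge. This fits less well, because it would tend to shrink the rise too. Set those to missing and recompute.

Before rerunning the analysis, trace three participants from their original responses to the merged file, including one who scored zero. Don't simply delete the zeros, as they are probably your lowest ruminators. If the survey coding was the cause, check the other questionnaires from that visit for the same shift.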